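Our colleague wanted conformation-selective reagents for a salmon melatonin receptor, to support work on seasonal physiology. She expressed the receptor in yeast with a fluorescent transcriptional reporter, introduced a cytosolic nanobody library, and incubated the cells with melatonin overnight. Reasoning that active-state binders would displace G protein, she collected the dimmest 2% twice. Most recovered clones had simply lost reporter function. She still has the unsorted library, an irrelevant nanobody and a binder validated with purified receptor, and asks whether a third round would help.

Measure which way the validated binder moves the reporter before sorting again. Express it and the irrelevant nanobody in the library format, titrate melatonin, and calculate (binder − background)/(control − background) separately at zero and maximal agonist.

The dim gate assumed that competition is the only effect. Below reporter saturation, output fold change is roughly surface receptor fold change multiplied by the fraction of signaling retained per receptor. Foreign receptors often traffic poorly in yeast, and a stabilizer can apparently chaperone them. Maximal output can then climb twofold to over tenfold with no basal rise. Other pairs inhibit, so she may or may not have thrown away her best clones.

She should return to the unsorted library and proceed as follows.

1. Let the ratios choose the gate. If the benchmark enhances, collect bright cells with melatonin, cutting where benchmark cells are most enriched over controls and loosening enough to keep twofold enhancers. If it inhibits, collect dim cells. If it is uninformative, keep both tails separately.
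2. Counter-sort enhancers without melatonin, keeping cells at control baseline to remove constitutive activators.
3. Retransform individual clones. Call an enhancer when maximal output is reproducibly higher and basal output is unchanged. Start at about twofold and adjust for control variability.
4. Measure surface receptor with and without nanobody, for example with a small luciferase fragment on the receptor's extracellular end and its complement anchored in the periplasm. Surface gains should track signaling gains, and the irrelevant nanobody should do nothing.
5. Check specificity with an unrelated receptor and conformational preference with an agonist-affinity shift, since fluorescence proves neither.

Support for enhancement comes from a few related nanobodies against one mutant receptor. Chaperoning is inferred from correlation, and this sorting scheme has not been tested on a library. Enhancement may be weak or absent if her receptor already traffics well or the binder is introduced acutely, so she should remeasure for each construct.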